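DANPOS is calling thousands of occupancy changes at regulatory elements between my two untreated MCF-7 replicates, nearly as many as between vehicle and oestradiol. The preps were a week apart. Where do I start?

Start by comparing the extent of MNase digestion. Nucleosomes at regulatory elements are especially sensitive to it, so a modest difference between preps can produce thousands of apparent changes.

1. Digestion is the likeliest cause. Overlay the insert size distributions and compare the ladders from before size selection. A shorter main peak and a larger mononucleosome fraction identify the heavier digest. Reanalysing a common size window can help, but the real fix is matched digestion.
2. Depth or library bias comes next. Compare usable reads, duplication and GC bias, then downsample to equal depth and rerun with quantile normalisation. Also compare two random halves of one library to gauge how many calls come from sampling noise.
3. The cultures may have differed, since MCF-7 responds to confluence and residual oestrogen. Check GREB1 or TFF1 expression if you saved RNA, and standardise three days in phenol red-free medium with charcoal-stripped serum.

Hold off interpreting the oestradiol calls, particularly if treatment coincides with prep day. DANPOS P values do not adequately capture variation between preps, so test regional counts in DESeq2 or edgeR, including batch if each contains both conditions.

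If you repeat it, process vehicle and oestradiol side by side in at least three replicates. Digest equal numbers of nuclei at three or four MNase doses, and sequence those with matching ladders, around 70–80% mononucleosomes.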